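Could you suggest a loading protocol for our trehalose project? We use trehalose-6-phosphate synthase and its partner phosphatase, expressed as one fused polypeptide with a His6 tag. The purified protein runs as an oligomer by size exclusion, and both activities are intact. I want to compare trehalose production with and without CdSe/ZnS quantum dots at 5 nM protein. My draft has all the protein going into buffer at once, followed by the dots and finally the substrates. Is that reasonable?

Yes, go ahead with your draft. Loading order becomes a concern when several separate His6-tagged, multimeric enzymes cross-link the particles. They bind quickly and tightly, so their arrival probably decides which ones become neighbors. Adding them in pathway order, about 10 minutes apart, can then improve flux, although results vary between labs and need checking against a premix.

Your two activities are on one polypeptide. They reach the surface together in a fixed ratio however you pipette, so there is no enzyme order to choose.

1. Dilute the fusion into buffer, add the dots, and mix gently.
2. Prepare several dot concentrations at 5 nM protein, including a sample without dots, each in triplicate.
3. Incubate all samples for the same time.
4. Add UDP-glucose, glucose 6-phosphate and magnesium, and follow trehalose formation without shaking.

Compare the linear rates and keep the best dot concentration that stays in suspension. Binding alone speeds up some enzymes, so measure each activity on the dots before attributing any gain to channeling.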